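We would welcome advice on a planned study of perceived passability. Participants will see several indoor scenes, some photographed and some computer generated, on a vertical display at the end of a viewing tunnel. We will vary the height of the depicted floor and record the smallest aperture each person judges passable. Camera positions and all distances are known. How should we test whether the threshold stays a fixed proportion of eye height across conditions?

Plan on two estimates of eye height. The geometric one, camera height less floor rise, treats the vanishing point as the participant's eye level. Under your viewing conditions the two can differ substantially, in a direction that varies between scenes. Perceived eye level also increases with floor height, so one baseline calibration will not suffice.

Obtain the subjective estimate from everyone, in every combination of scene and floor. Directly after the thresholds, from the same viewing position, present a 90 cm aperture and have participants align a fine horizontal line with their apparent eye level. Average six to ten alignments, half begun at the top and half at the bottom. Randomize scene order, and add a blank display to detect scene-independent bias.

Convert with H = hD/d, taking h as the on-screen distance from that condition's aperture base to the mean alignment, D as simulated aperture distance and d as display distance.

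Present thresholds divided by each estimate, with within-participant contrasts and confidence intervals. Accept scaling to H only if that ratio varies distinctly less, and investigate other size cues if neither is stable.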